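Read hastily, a tiny gadolinium-sensitive current suggests that resting neurons gain little sodium leak when calcium and magnesium fall. However, gadolinium probably also blocks an unidentified opposing current, so the subtraction conceals part of the leak.

In flowing blood, the error runs upward. GsMTx-4 shrinks clots by blocking force-sensitive channels, but also inhibits a clot-promoting ATP receptor, exaggerating the channels' importance. Either blocker reports the net result of everything it touches.

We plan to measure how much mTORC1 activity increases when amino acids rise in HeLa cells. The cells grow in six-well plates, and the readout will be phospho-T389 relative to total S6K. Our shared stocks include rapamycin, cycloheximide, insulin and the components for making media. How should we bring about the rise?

Letting amino acids pile up behind blocked ribosomes would mean relying on an inhibitor with several consequences, and any that influence the readout become part of the apparent response. Here the counterpart of the ATP receptor is NPRL2, a subunit of the mTORC1 inhibitor GATOR1. Cycloheximide depletes it, with a half-life near 15 minutes when tagged and overexpressed. That could exaggerate the amino acid response, although the link is unproven. Unlike an off-target action, this loss follows from stopping translation itself, so switching inhibitors won't help. Activation under cycloheximide cannot be assigned solely to amino acids, so supply them directly.

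1. Starve cells of amino acids for 50 minutes, using dialyzed serum.
2. Restore normal concentrations with a warm, neutral mixture containing glutamine, keeping serum and glucose constant.
3. Lyse after 10 minutes, alongside mock-treated starved cells.
4. If a translation block is essential, measure NPRL2, amino acids and phosphorylation at 0, 5, 10, 15 and 30 minutes.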